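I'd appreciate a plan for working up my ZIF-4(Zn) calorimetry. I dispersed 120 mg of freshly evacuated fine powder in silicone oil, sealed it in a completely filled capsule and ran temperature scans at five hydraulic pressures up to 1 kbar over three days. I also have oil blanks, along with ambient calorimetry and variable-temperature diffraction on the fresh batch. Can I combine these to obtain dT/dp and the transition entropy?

Yes, you can combine them in the usual way. Fresh-powder data stop being a valid reference when a pressure gas enters the pores, which can lastingly shift the transition and deactivate much of the sample. Your powder was pressurized through silicone oil, which does not penetrate these pores. ZIF-4 reportedly stays reversible in it to about 4 kbar, comfortably above your range. You therefore need no exposure series or separate characterization of the recovered powder.

1. Subtract the matching oil blank from each scan, and apply the temperature and heat-flow calibration for that pressure.

2. Read off transition temperatures with one convention, such as the extrapolated onset. Keep heating and cooling separate, and report the gap between them as the hysteresis.

3. Integrate each peak above its baseline to obtain the heat Q. For a reasonably narrow peak, ΔS(total) = Q/(mT), where m is the 120 mg of powder, excluding the oil, and T is the transition temperature.

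4. Use your existing diffraction to see whether any of the fresh batch remains untransformed below the transition. If so, set f = 1 − w(untransformed), where w is its fraction of total mass, and also report ΔS(active) = ΔS(total)/f. The fresh-batch fraction is the appropriate one for this series.

5. Plot transition temperature against pressure, including the fresh ambient point, and fit each branch. Use a straight line unless the residuals show curvature, and give the slope with its uncertainty.

6. Calculate the specific volume change Δv from your diffraction data. Compare the slope near ambient pressure with the Clausius–Clapeyron value, dT/dp = Δv/ΔS(active). With Δv in m³/kg and entropy in J/K/kg, the result is in K/Pa, so multiply by 10⁸ for K/kbar.

Present the results as one phase diagram for the empty framework, stating the medium, particle size and scan rate.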